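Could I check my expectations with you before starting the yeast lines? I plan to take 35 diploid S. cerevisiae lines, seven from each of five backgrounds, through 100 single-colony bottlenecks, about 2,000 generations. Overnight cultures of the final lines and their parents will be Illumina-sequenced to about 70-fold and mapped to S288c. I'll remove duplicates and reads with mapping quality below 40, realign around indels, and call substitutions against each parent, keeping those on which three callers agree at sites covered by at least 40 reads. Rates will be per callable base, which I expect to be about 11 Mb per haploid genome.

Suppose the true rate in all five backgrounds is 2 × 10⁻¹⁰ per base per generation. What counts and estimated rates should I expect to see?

A new substitution can arise on either homologue, so your target is 22 Mb per line. Multiplying by 2,000 generations and 2 × 10⁻¹⁰ gives 8.8 mutations before any losses.

Each mutation must first survive the bottlenecks. Picking colonies at random transmits neutral changes without bias, and heterozygosity shelters most harmful ones, so selection should remove few. Loss of heterozygosity can erase a mutation or make it homozygous, but should affect only a small minority over this period. Keep homozygous new alleles, and don't count changes between existing parental alleles as mutations. Mutations arising in the final overnight culture will be too rare to call.

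Next, the mutation must survive your filters. At 70-fold coverage, a heterozygous site has about 35 supporting reads, and even at the 40-read threshold it has about 20, so all three callers should usually agree. Repeats, poorly covered sites and regions divergent from S288c will drop out, but that doesn't bias the rate per callable base provided the same mask, covering both line and parent, defines the denominator. These losses would need to exceed roughly 10% to rival the counting noise within a background, and a few percent is likelier.

Expect about 9 substitutions per line (mostly 4 to 15), 62 per background (roughly 46 to 77) and 310 overall. Dividing by twice the callable haploid length and by total line-generations should recover about 2 × 10⁻¹⁰, with approximate 95% ranges of 1.5 to 2.5 × 10⁻¹⁰ per background and 1.8 to 2.2 × 10⁻¹⁰ pooled.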